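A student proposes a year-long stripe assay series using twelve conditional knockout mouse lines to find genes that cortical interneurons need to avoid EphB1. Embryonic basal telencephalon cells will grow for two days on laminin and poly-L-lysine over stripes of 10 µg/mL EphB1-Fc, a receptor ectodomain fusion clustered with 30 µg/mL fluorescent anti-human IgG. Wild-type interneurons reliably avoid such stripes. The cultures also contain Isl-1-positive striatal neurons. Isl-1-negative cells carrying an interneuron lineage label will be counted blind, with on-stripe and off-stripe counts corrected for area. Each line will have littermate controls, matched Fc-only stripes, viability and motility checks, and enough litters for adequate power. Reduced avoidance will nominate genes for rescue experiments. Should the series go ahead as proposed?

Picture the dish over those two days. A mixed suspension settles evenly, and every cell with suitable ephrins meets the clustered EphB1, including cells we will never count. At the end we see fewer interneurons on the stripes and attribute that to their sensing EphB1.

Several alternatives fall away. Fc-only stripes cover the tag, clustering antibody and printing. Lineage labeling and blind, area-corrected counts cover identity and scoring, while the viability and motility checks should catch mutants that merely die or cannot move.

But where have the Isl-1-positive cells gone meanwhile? They might be spread evenly, or they might have a response of their own, and this coating may or may not be strong enough to bring it out. That would matter if we pooled the two populations or wanted to say whether striatal neurons sense EphB1. We are doing neither. A cell enters the count only if it carries the interneuron lineage label and lacks Isl-1, so striatal cells cannot dilute or reverse the score.

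Could they steer the interneurons indirectly? Nothing stated suggests that they do, and every interneuron that reaches a stripe touches the immobilized cue itself. The screen only nominates genes, so where a particular hit acts is a question for its follow-up experiments.

What the screen does need is a dependable response that a mutation can weaken. Wild-type interneurons reliably avoid stripes made with 10 µg/mL EphB1-Fc and 30 µg/mL antibody, so the dose is already adequate for the one behavior being measured. Changing it to learn about uncounted cells would give up a working baseline without helping to answer the question. Littermate controls and adequate litter numbers should then make a loss of avoidance interpretable in each line.

The series should go ahead as proposed, with lines that show reduced avoidance, normal viability and normal motility taken forward to rescue.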